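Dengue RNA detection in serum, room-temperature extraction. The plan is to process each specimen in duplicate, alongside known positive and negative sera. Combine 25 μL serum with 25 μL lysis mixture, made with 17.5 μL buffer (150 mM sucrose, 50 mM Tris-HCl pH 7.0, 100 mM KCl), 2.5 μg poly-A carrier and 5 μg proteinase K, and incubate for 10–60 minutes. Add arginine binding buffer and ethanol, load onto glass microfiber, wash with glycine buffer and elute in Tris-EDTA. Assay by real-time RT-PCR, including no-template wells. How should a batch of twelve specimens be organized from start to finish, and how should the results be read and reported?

Let's follow the RNA, which starts inside virions. Could ten minutes leave it trapped? Proteinase K is at 100 μg/mL, and ethanol later disrupts remaining envelopes, so lysis has two chances. Could an hour expose it to serum ribonucleases? Some loss is possible, but the protease also attacks nucleases, residual capsid offers some shelter, and we need only a short amplicon intact. Even a twofold difference costs about one cycle, which matters mainly near the detection limit. Losing a typical acute positive would take orders of magnitude.

Next, RNA could escape in the flow-through or wash, or remain on the glass. Carrier limits those losses, and our extracted positive checks recovery through to amplification.

So we proceed as planned. We label 24 specimen tubes plus duplicate positive and negative sera, making 28 extractions, and prepare lysis mixture for about 31. We stagger additions for similar incubations within the window, then bind, wash and elute in the same order, chilling the eluates. We set up PCR separately, including no-template wells.

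We accept the run if positives fall in range and negative sera and no-template wells stay negative. We report two proper curves within the assay cutoff as "dengue RNA detected", with Ct values, and two negatives as "not detected", which does not exclude infection. We re-extract discordant pairs and call persistent disagreement inconclusive.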